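Transcript assays are meant to identify plants that express added vitamin B1 genes. Yet productive Arabidopsis lines can show normal totals, probably because their native copies are turned down and the assay counts both together. Measuring the added copies separately avoids discarding good lines.

Movement researchers estimate how strongly people correct each error. Fitting a whole session lets large early errors, made while learning the task, drag the estimate down, so they fit the settled trials alone. In each case, pooling conceals how one component behaves.

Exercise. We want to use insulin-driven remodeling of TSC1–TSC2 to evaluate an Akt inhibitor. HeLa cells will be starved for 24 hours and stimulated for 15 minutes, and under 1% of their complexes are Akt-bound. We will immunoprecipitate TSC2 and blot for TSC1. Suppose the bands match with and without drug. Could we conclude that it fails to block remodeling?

Solution. No. Akt-bound complexes are our counterpart of the added genes or settled trials, and free complexes are the material mixed in. They need neither oppose the change nor be extreme, since sheer numbers suffice. Insulin roughly halves TSC1 in the bound pool, shifting the total by 0.5% or less. A perfect inhibitor would look useless.

Unlike trials, these populations cannot be separated during analysis, so separate them at the bench. Immunoprecipitate with pan-Akt from milligrams of lysate, with and without insulin and drug. Blot for Akt, TSC2 and TSC1. Confirm that insulin alone lowers TSC1/TSC2 while TSC2/Akt stays steady, then ask whether the inhibitor prevents that fall.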